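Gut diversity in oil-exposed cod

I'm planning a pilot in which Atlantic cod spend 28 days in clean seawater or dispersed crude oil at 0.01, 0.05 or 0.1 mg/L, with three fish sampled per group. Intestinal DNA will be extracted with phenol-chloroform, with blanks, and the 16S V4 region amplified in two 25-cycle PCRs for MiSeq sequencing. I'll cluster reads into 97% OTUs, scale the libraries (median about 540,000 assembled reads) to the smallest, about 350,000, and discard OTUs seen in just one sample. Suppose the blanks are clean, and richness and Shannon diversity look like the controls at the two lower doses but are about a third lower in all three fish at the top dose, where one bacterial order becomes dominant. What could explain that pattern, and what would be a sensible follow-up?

I first wonder whether rare taxa were simply missed in some fish. With every library scaled to about 350,000 reads, effort is equal and very deep for a cod gut. Shannon diversity depends mostly on common taxa, so depth cannot plausibly lower it by a third. Dominance can push rare OTUs below detection, though: an order taking 90% of reads leaves 35,000 for everything else. Some lost richness could therefore reflect dilution, but the community shift would still be real.

Next I picture the fish. A marine cod drinks continuously, so oil droplets and dissolved hydrocarbons reach its gut for 28 days, while aromatic compounds absorbed through the gills return as metabolites in bile. Its bacteria meet new substrates, toxic compounds and possibly altered mucus. The fish may also eat less, and an emptier gut favours mucus dwellers over food-associated bacteria. That could produce a shift this large, although it would still be an indirect effect of oil. A short wait at capture is unlikely to do the same.

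I also wonder whether the three fish shared a tank. Tankmates exchange microbes, so one unusual tank could mimic a dose effect. The shift falling at the highest dose favours oil, but cannot settle it.

My likeliest reading is that exposure at 0.1 mg/L favours one tolerant order, directly or through the host, with a tentative threshold between 0.05 and 0.1 mg/L. It does not yet show oil degradation or harm. I would repeat with several tanks per dose around that range, measure actual water hydrocarbons and bile metabolites, record feeding and gut fullness, and include controls fed a matching ration. Total and order-specific 16S qPCR would distinguish a bloom from the loss of other bacteria, and metagenomics could then test for enrichment of hydrocarbon degradation genes.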